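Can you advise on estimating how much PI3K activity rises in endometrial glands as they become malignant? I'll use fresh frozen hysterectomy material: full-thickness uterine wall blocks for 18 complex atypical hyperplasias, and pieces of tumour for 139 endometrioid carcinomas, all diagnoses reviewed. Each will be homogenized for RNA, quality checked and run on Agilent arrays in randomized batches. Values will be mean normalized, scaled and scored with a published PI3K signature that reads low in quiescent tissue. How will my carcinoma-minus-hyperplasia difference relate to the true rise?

Your difference will probably overestimate the true rise in the glands, and it could be positive even if glandular PI3K activity does not rise at all.

The two groups contain very different tissues. A full-thickness uterine wall block is mostly myometrium, often roughly one to two centimetres of muscle beneath several millimetres of endometrium, and only part of that endometrium is hyperplastic gland. A piece of tumour is usually rich in malignant epithelium. Even allowing for glands yielding more RNA per volume than muscle, much of each hyperplasia sample's RNA will come from quiescent muscle and stroma, where your signature reads low.

That pulls the hyperplasia scores down much more than the carcinoma scores. It matters especially because PTEN loss is already common in atypical hyperplasia, so the real step to carcinoma may be modest. Normalization, randomized batches and more carcinomas cannot remove a difference in composition that follows diagnosis. Scaling also leaves you with relative score units, which cannot be read as a fold change in activity.

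Microdissect lesional epithelium from both groups and process it identically, even if only for a subset of carcinomas. Smooth muscle transcripts such as DES and MYH11 will show the imbalance, but statistical adjustment will be unreliable if the groups barely overlap in purity. As it stands, the comparison is largely tumour against uterine wall.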